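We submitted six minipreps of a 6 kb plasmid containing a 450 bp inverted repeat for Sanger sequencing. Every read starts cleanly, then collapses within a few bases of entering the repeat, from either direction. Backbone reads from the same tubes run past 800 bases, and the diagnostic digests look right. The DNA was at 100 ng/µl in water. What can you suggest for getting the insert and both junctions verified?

The repeat is almost certainly folding into a hairpin that stalls the polymerase, so your clones are probably fine. I'd separate the arms before sequencing.

1. Cut 1 to 2 µg in the loop and at a backbone site, then gel-purify the two fragments, each carrying one arm.
2. Sequence each from its flanking backbone primer, which covers the junction and the whole arm. Reads from the other end aren't usually needed.
3. If the loop has no usable site, amplify each arm with a loop primer and a backbone primer, then sequence the products.

Whole-plasmid nanopore sequencing is a cheap alternative, though quality can drop across the second arm, so inspect the raw reads. Your facility's hairpin protocol with dGTP chemistry may also help, but often fails on stems this long.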